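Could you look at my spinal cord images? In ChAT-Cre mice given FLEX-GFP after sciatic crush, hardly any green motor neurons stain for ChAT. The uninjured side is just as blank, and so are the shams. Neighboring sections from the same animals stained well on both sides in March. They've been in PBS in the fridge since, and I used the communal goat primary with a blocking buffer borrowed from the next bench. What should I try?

I don't have the images here, but from your description I'd first check whether that borrowed buffer contains goat serum. With a goat primary, the anti-goat secondary binds the goat IgG in the serum, which can wipe out your signal and raise background. Crush can lower ChAT, but blank shams and uninjured sides mean the stain itself failed.

Make fresh block with 5% normal donkey serum and 0.3% Triton X-100 in PBS, and block unused sections for an hour. Incubate in primary at your March dilution (typically 1:100 to 1:500) for one to two nights at 4°C, then in a red or far-red donkey anti-goat at 1:500 for two hours. Leave out milk and ordinary BSA, since anti-goat antibodies can recognize bovine IgG. If you also amplify GFP, make sure that secondary wasn't raised in goat.

The next suspect is the communal primary, which may have been mishandled or replaced since March. Less likely is deterioration of the sections, though that moves up the list if the PBS lacked azide or looks cloudy.

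One small run will separate these. Using the new block, stain stored sham sections and freshly cut cord, each with the communal primary and a trusted aliquot. If everything works, it was the buffer. If only the trusted aliquot works, replace the communal one. If only fresh tissue works, it was storage. If nothing works, check the secondary and imaging settings.

For deteriorated sections, try citrate retrieval at pH 6 and 80°C for 20 to 30 minutes, adding anti-GFP because heat can quench native fluorescence. Failing that, cut any remaining tissue or use the March sections. Keep future spares in cryoprotectant at -20°C.

Once the stain works, some green motor neurons on the crushed side may still be weak for ChAT. That is expected after axon injury, so judge viral specificity from the shams.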